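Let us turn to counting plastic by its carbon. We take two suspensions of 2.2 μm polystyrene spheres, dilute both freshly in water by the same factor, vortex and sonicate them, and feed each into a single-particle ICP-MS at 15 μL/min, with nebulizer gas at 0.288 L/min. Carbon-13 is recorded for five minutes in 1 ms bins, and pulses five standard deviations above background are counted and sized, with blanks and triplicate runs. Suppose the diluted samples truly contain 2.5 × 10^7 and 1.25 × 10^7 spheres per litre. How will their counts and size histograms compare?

Let's start with arrival rates. In five minutes we take up 75 μL, containing 1,875 spheres from the stronger suspension and about 940 from the weaker. Each carries roughly 5 pg of carbon, which should clear the background in a suitably tuned instrument.

Could two spheres arrive together and register as one? Even with perfect transport, we get only about six per second, so the chance of another landing in the same millisecond is about 0.6%. Allowing for pulses that straddle bins, we lose roughly 1% at most. We would need over ten times this arrival rate to bend the ratio appreciably.

Clumps could also merge counts, but we have freshly diluted, sonicated spheres that are far too sparse to meet again during a run. Surviving doublets would appear at 1.26 times the diameter, near 2.8 μm, and are unlikely to be common in either sample.

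So we expect counts in a ratio of about 2:1. Both share the same transport efficiency, so at an illustrative 30% we would see roughly 560 and 280 pulses. With proper size calibration, both histograms should centre near 2.2 μm with the same width, one half as tall as the other, and overlap when normalised.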